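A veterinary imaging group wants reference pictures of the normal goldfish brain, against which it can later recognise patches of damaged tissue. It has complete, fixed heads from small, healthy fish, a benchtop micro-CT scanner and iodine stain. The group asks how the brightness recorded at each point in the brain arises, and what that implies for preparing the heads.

Reconstruction assumes that tissue attenuates every ray alike. Lenses concentrate iodine and strip out low-energy photons, so rays crossing them become more penetrating. Brain along those rays then appears falsely dark and could mimic damage. Calibration rescales all voxels together, so it cannot help.

Therefore, extract both lenses before staining, through small incisions at the cornea's edge, keeping the eye cups in position. The skull can remain intact, because stain changed daily penetrates within days. The bias remains unquantified, so inspect your scans for streaks near the eyes.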